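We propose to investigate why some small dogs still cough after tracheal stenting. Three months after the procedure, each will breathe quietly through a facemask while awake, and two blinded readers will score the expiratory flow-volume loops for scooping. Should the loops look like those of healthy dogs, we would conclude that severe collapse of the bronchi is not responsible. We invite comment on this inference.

The inference rests on seeing nothing in a display scaled by throughput. Displays of that kind give almost no room to intervals in which little passes, so a long abnormal interval can go unnoticed by even the best readers.

In these patients, the interval at risk is late expiration. The error would run towards false reassurance, and dogs with badly collapsing bronchi could be investigated for the wrong disease.

Normal-looking loops would therefore not support your conclusion. Awake dogs with severe bronchial collapse can expel most of a breath at once and spend roughly three quarters of expiration releasing the rest, all without scooping. Please give your readers flow-time and volume-time plots of five to ten steady breaths. Have them time the tail, from the fall below 25% of peak flow to the next sustained inspiration, and report its median share of expiration. A share above 0.14 is a provisional flag, provided leaks and resting pauses are excluded. Its accuracy after stenting is unknown, and a normal value cannot clear the bronchi, so confirm the diagnosis by blinded bronchoscopy.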